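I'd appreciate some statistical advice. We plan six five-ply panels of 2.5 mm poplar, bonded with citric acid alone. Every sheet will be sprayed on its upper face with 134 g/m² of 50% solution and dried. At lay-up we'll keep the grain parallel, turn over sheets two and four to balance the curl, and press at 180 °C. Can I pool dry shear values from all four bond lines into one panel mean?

Pooling assumes that the joints are alike, and yours combine a one-sided treatment with a change of orientation. Whenever layers have two different sides, reversing some of them changes what meets what, even though every layer was prepared identically.

Follow your stack from the bottom. Turning sheet two puts its coating against the coating on sheet one, and its bare side against the bare underside of sheet three. Sheet four repeats the pattern. Two joints therefore get two coats, and two get none. Double-coated poplar joints delaminate severely with this binder, although why is unknown, and the others will have had no binder applied. Your mean would blend two faulty kinds of joint and understate what citric acid can do.

What you need at each bond line is one treated face pressed against untreated wood. Spray only sheets one to four, at your present rate, and mark the sprayed sides. If two and four must be turned for curl, turn them before spraying. Dry for six hours at 60 °C, stack with every mark upward, and add an unsprayed top sheet. Press in stages, peaking at 3 MPa, and inspect the cut edges. Record joint position so that you can check for a difference between inner and outer joints, then average within panels and treat the six panels as your replicates.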